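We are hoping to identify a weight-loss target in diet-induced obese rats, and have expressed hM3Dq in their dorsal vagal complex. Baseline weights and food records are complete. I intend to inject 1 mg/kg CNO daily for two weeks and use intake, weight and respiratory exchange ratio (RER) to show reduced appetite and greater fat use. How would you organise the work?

Settle the dose first. Activation at 1 mg/kg may cause torpor-like metabolic suppression, which lowers intake and RER and so imitates your desired result. Compare vehicle with 0.03, 0.1, 0.3 and 1 mg/kg, examining energy expenditure hourly and body temperature before injection and 2 and 24 hours afterwards. Run the fortnight at the lowest dose that reduces eating without depressing either. This range comes from limited mouse evidence, and rats enter torpor less readily, so let your measurements choose. If reduced feeding always accompanies suppression, report them as a combined effect.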